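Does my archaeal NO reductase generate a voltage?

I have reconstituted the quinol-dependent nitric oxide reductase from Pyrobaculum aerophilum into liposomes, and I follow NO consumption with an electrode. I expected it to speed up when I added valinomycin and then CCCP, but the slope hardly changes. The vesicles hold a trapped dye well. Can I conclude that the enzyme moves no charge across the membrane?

Best answer: Not yet. Valinomycin can inhibit a quinol-dependent NO reductase directly, cancelling the acceleration you expected, and it remains there after you add CCCP. Evidence across species is thin, so assay your enzyme in detergent, where gradients cannot form, with each ionophore, both together and solvent alone. If CCCP leaves activity unchanged, use it by itself at about 10 µM on fresh liposomes. Divide that rate by the rate from a separate solvent-only trace, reading both at the same NO concentration, around 5–10 µM. High NO can selectively slow uncoupled vesicles.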